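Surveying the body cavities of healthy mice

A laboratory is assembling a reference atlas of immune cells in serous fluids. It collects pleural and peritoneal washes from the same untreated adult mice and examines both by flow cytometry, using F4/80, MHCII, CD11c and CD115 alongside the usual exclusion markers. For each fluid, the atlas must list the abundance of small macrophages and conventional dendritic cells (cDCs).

In the resting mouse peritoneum, F4/80-low MHCII+ cells bearing both CD115 and CD11c are a mixture of monocyte-derived macrophages and apparent cDCs. Treating CD115 as proof of macrophage identity therefore overstates one population and understates the other equally. CD64 fails to distinguish the two, and CD206 distinguishes them only partly. Intracellular RELMα identifies the macrophage component.

Label surface antigens in the cold, then fix, permeabilize and label RELMα. Place the cutoff using a fluorescence-minus-one sample handled in the same way. Within the F4/80-low MHCII+ gate, the macrophage total comprises all CD115+ CD11c− cells plus the RELMα+ double positives. The cDC total comprises all CD115− CD11c+ cells plus the RELMα− double positives. CD115+ CD11c− cells serve as a positive staining control, while CD115− cDCs should be essentially negative.

This rule has modest experimental support and is specific to the steady-state peritoneum. Treat the pleural split as provisional until its RELMα+ fraction is shown to depend on CCR2, or its RELMα− fraction on Flt3L. Meanwhile, report pleural ranges by allocating all double positives to each lineage in turn.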